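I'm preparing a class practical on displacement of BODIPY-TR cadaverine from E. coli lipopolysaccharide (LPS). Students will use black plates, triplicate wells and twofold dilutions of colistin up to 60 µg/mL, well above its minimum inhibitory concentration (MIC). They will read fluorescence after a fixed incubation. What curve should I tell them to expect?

Taking a molecule with a fatty tail to high concentration does raise a question, since self-association can turn a rising response into a falling one. With singly charged, surfactant-like amines, this assay can lose signal from about twice the MIC. The likely explanation requires the compound to form mixed micelles with LPS, in which the freed probe is packed closely enough to quench itself.

Your titrant, though, is colistin, a polycationic peptide that does not show this decline. It is routinely used at 60 µg/mL to define the full response.

Tell the class to expect a rise that levels off. Keep your dilutions, subtract the fluorescence of LPS plus probe, and express each increase as a percentage of the increase at the top dose.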